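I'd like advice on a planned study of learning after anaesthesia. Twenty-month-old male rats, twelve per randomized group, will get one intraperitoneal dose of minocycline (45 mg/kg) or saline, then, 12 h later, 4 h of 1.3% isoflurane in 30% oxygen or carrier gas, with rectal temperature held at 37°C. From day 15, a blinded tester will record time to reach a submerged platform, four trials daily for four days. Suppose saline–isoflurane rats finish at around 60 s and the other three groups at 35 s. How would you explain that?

The water maze was developed in young, fit rats, and escape time reflects learning only if animals can see the cues and swim comparably. Twenty-month-old rats can have poor eyesight and stamina, but randomization spreads those problems across groups, and your equally old controls reach 35 s. To explain 60 s by movement alone, isoflurane would have to cut swimming speed by roughly 40% more than two weeks later. That is unlikely, since sedation will have long passed, and path lengths would readily confirm it.

Old rats also tolerate long anaesthesia less well, so hypotension or carbon dioxide retention could contribute to injury. Your temperature control and supplemental oxygen make hypothermia and serious hypoxia unlikely, but without physiological measurements I would attribute the effect to the anaesthetic exposure as a whole.

The likeliest explanation is that isoflurane anaesthesia caused a lasting spatial learning impairment and minocycline pretreatment largely prevented it. Because minocycline alone leaves performance at 35 s, this looks like protection rather than general enhancement, which you should test as the drug by anaesthesia interaction. Reduced microglial inflammation is a plausible mechanism, but minocycline also affects apoptosis, so establishing the route would require tissue measurements.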